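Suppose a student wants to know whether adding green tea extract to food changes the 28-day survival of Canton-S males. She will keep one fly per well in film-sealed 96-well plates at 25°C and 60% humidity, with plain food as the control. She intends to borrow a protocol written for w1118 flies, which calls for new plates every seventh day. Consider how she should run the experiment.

**1. Can she adopt the borrowed schedule as it stands?**

No. Both sexes of w1118 reach normal published lifespans on weekly changes, but Canton-S males survive four weeks less well on that schedule than with changes every 2–3 days. Her counts would include deaths due to housing, which could hide or distort any effect of the extract.

**2. Could she keep the schedule by using larger wells or by preventing condensation?**

Larger wells, in either 48- or 24-well plates, bring no improvement. Condensation is only a suspect, as is deteriorating food, so she cannot count on drier walls to save her flies. A fresh plate renews food, walls and film together, and it helps whichever of them matters.

**3. What should she do, and should the controls be treated any differently?**

All groups under comparison need one schedule, or the effect of diet becomes tangled with the effect of plate changes. She should move extract-fed and control males to fresh plates of their own diet every 2–3 days, on the same days, through day 28.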